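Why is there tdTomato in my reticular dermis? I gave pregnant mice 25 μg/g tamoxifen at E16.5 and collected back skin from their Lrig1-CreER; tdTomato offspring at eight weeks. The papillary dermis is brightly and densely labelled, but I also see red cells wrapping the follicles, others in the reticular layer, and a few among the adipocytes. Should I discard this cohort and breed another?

Keep the cohort, and score each compartment separately. Efficient Lrig1-CreER induction at E16.5 reaches beyond the upper dermis, marking abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the largely negative adipocyte layer. Label mainly restricted to arrector pili and dermal papilla is what sparse induction gives. Your dense papillary signal suggests efficient recombination, so reticular dermis cannot be your negative control. Test for leakiness in mice that never received tamoxifen. This pattern is known mostly from small groups of adults, so measure your own reticular fraction.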